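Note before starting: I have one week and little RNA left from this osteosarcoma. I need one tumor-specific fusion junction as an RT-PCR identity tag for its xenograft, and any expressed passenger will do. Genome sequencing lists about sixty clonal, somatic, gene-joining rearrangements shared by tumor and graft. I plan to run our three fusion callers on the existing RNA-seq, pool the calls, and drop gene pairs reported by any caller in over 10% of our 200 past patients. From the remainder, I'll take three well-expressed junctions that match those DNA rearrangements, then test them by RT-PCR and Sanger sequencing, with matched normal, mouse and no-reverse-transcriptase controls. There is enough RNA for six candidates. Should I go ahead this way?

Your recurrence filter is the step most able to discard something real, so I would start there. Dropping a gene pair whenever any caller reports it in over 10% of past patients lets the noisiest caller veto it, and a true rearrangement could be lost because it shares gene names with a common artifact. That would matter if you were searching for a driver. You need just one passenger from about sixty rearrangements, and osteosarcoma rearrangements are known to be mostly private, so the loss should be small. Recurrent pairs would make poorer identity tags anyway.

Pooling three callers brings in their combined false positives, including read-through transcripts and template switching during library preparation. Those are very unlikely to match a somatic DNA rearrangement by chance, so your genomic match deals with them before you spend any RNA.

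Then there are the differences between tumor and graft. Engraftment can select a subclone, but your rearrangements are clonal and already found in both. Mouse stroma replaces human stroma, but the mouse control covers cross-amplification and the matched normal covers transcripts that are not tumor-specific. Contaminating DNA could mimic an expressed junction, which your no-reverse-transcriptase control would reveal, while Sanger sequencing will distinguish the intended product from a misprimed band. Expression could fall in the graft, although it is unlikely that three well-expressed junctions would all go silent, and RT-PCR on the graft would show that directly.

The remaining question is whether there will be enough candidates. Many gene-joining rearrangements yield no transcript because the orientation is wrong or the promoter is inactive. Still, you do not need an intact reading frame, and even a small expressed minority of sixty would be enough. Testing three leaves RNA for another three, and further screening would use up your week without much improving the odds.

I think you are very likely to get a usable tag in the first round. Go ahead exactly as you have described.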